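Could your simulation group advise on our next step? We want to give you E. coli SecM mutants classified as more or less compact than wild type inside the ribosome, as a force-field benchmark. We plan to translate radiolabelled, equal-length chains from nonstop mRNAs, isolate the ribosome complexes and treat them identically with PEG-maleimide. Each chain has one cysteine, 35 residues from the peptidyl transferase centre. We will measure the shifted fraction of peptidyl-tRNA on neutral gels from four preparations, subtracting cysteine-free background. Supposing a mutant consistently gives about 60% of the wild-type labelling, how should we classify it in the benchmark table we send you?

The benchmark needs chain compaction, while the gel records how much cysteine reacted with a bulky reagent. The usual reading is that a compact chain pulls its cysteine back into the tunnel, so 60% labelling would mean more compact. I need to decide whether depth is the only thing a SecM mutation is likely to change.

The difference itself looks believable. Four preparations address scatter, the cysteine-free control removes unrelated labelling, and scoring peptidyl-tRNA on neutral gels largely excludes released chains. Equal lengths rule out a cysteine that is simply fewer residues from the transferase centre.

But at 35 residues, a fairly extended chain puts that cysteine around the vestibule or tunnel mouth. There it has room to lie against ribosomal RNA or protein, or to point into solvent, at much the same distance from the tRNA. SecM makes sequence-specific contacts with the ribosome, so a mutation could plausibly turn the cysteine towards a wall or strengthen surface binding without shortening the chain. Maleimide also reacts with the thiolate, and moving nearer negatively charged RNA would disfavour that form. In the initial-rate regime, a pKa rise of only about 0.2 units would give 60% labelling. Even a more extended chain could therefore label less.

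All of these effects would be reproducible and cysteine-dependent, so they would pass every planned control. Compaction remains possible, but I am confident that this measurement alone cannot establish it, and a wrong label would penalise a force field that had the structure right.

I would enter the mutant as “reduced PEG-maleimide labelling at position 35, 0.60 of wild type, compaction undetermined”, with its uncertainty and reaction conditions. Leave it out of the more-versus-less compact scoring unless a distance-sensitive measurement, such as FRET within the stalled chain, establishes the direction.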